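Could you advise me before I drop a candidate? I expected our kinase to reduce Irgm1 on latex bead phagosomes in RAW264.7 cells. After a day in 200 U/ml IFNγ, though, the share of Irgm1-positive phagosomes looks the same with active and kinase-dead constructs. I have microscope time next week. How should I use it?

Most people would score more phagosomes, but strong induction can conceal inhibition, and a much dimmer phagosome still scores positive. Lower the IFNγ and measure brightness instead. Try 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml in controls, since your window is unknown. Compare constructs along the rising curve, including the lowest reliable dose, and at 200. Select beads by phase contrast, measure background-subtracted Irgm1 intensity at fixed, unsaturated exposure, and calculate 1 − (active mean / kinase-dead mean). Drop the candidate only if repeats show no reduction across that range.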